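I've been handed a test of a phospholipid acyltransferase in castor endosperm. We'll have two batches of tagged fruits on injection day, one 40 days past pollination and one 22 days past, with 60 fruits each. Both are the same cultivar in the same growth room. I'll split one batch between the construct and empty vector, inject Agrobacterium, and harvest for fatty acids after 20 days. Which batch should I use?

Differences in genotype or temperature would normally complicate this choice, but the batches share a cultivar and a room.

What I'm really choosing is how mature the tissue will be when I injure it, given that it must live for weeks afterwards. An early start lets a treatment affect more of what follows, but only if the tissue recovers. Young tissue may not, possibly because it is still in the middle of cell division.

The 22-day batch appeals because almost all its oil is yet to be made. However, castor seeds injected at 20–30 days nearly all abort within 20 days. I could see plenty remaining on day five and still finish without a comparison. Nobody knows whether a gentler hand would save them.

I'll take the 40-day batch, where oil synthesis is at its fastest, and accept that earlier oil will dilute the effect. Each seed gets a second hole to release pressure and about 300 µL of suspension at an optical density of 0.2. I must still expect to lose 50–60%, so I'll inject all 60 fruits, counting on 12–15 survivors per group, and confirm expression in those before comparing their oil.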